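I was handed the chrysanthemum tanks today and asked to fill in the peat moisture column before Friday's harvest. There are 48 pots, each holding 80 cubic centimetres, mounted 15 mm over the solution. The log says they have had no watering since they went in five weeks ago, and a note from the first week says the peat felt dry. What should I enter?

Writing "dry" throughout could mislabel nearly saturated pots. That note may predate the roots crossing. A mere three roots stuck together can wick solution over this gap and keep peat above 70% water by volume, though that figure is tentative.

I'll peer underneath without lifting anything, since lifting creates bundles, and sort pots by whether roots are bundled, separate or short of the liquid. Then I'll oven dry some of each, calculate percent water as 100 × grams lost / 80, and enter each group's moisture and count.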